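**Handout: designing a fair comparison**

To build a cortisol sensor, one screens short DNA strands that change shape on binding the hormone. At a single test temperature, a good strand may bind yet give no signal, probably because temperature alters its starting shape. It is then rejected.

To find new RNA-making enzymes, one often screens them in the mildly alkaline buffer of the standard T7 enzyme. Those that prefer mild acidity yield little and are discarded.

In both screens, a uniform condition handicaps the candidates that work best elsewhere.

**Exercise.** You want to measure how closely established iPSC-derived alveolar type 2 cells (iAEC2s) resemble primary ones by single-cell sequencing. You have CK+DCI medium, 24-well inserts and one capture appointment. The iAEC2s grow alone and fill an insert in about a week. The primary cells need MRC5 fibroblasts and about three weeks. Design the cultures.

**Solution.** The two populations are candidates with different requirements, so copying the primary protocol for both would penalise the iAEC2s. Fibroblasts and culture time correspond to temperature and buffer, and resemblance would be understated. The specific harm, documented in one line, is that MRC5 cells reduce the identity marker SFTPC within seven days and drive some iAEC2s into a KRT17-positive transitional state.

Unlike an enzyme screen, this job needs conditions that preserve identity, and there is no yield to maximise. Benchmark the iAEC2s without feeders. Seed 5,000 primary cells and 50,000 fibroblasts per insert on day 0, then 10,000 iAEC2s per separate insert on day 14. Feed both CK+DCI every other day, and capture them at similar confluence on day 21.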